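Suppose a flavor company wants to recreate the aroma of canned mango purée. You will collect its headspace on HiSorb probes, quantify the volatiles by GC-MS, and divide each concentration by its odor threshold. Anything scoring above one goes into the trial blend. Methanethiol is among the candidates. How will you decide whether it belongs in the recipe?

Those probes have steel cores, and a sulfur chemist would notice that. Whether steel is responsible is unsettled, but they can overlook hundreds of µg/kg of methanethiol added to mango purée. Your recipe could lose an important odorant. Instead, expose an SPME thin film and one glass-jacketed PDMS stir bar to the headspace at 40 °C for 150 minutes, which gets you to around 5 µg/kg. Laboratories don't all see the same thing, so spike your own purée with methanethiol alone. Confirm that it comes back, and only then calculate its score.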